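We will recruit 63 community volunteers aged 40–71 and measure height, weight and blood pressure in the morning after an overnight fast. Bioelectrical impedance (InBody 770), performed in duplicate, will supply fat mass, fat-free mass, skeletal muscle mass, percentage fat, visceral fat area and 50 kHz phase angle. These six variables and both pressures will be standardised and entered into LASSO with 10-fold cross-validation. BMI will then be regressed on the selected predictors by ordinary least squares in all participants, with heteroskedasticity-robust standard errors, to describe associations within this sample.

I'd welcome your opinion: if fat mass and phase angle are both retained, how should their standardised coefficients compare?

Fat mass is a large part of the weight in BMI's numerator and accounts for much of the variation between adults, so their correlation is typically around 0.8 to 0.9. Phase angle reflects cell mass and fluid distribution, and its relationship with BMI is much weaker.

With 63 participants, could a few unusual people reverse that ordering? They could shift a small phase angle coefficient, or even change its sign, and robust standard errors would not prevent that. However, the fat mass relationship runs through the whole sample, and someone with very high fat mass will almost always have a high BMI too, reinforcing it. A reversal from a few such volunteers is unlikely.

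The exact values will depend on what else is retained, since percentage fat and visceral fat area would share some of the adiposity signal, and muscle mass would absorb some of phase angle's contribution.

Expect fat mass to have a clearly larger, positive standardised coefficient, probably several times that of phase angle, which should be small and most likely positive.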